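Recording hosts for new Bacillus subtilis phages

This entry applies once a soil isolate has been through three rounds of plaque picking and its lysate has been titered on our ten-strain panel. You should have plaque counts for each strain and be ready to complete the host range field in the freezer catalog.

1. Enter the hosts under "lysate, purity unconfirmed," because two phages can persist through repeated picking and pool their ranges.
2. Sequence that lysate and inspect all well-covered de novo contigs, because a companion may assemble separately.
3. Measure many intact particles by electron microscopy, keeping size groups apart, because averages conceal mixtures.
4. If two tail lengths clearly differ, pair them provisionally with genomes by tape measure gene length, which scales roughly with tail length.
5. Credit each host to a phage only after genome-specific PCR identifies its plaques and uninfected lawn tests negative.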